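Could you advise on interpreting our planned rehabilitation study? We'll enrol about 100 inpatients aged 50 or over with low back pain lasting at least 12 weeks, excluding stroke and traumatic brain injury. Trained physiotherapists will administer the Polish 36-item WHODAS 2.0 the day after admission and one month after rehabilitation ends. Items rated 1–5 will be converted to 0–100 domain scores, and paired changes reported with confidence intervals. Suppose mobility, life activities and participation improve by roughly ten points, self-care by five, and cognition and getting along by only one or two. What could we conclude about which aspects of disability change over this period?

The two domains that barely move are those in which back pain patients often report no difficulty to begin with. WHODAS covers disability of all kinds, and having excluded stroke and brain injury, you will probably have many baseline scores at or near zero for cognition and getting along, and some for self-care. Those patients cannot register improvement. If, for illustration, 80% started at zero and the rest improved by ten points, the mean gain would be just two. That could produce your pattern, and narrow confidence intervals would not reveal it.

You could conclude that reported mobility, life activities and participation improved, with a smaller measured gain in self-care, provided the intervals exclude zero. You could not conclude that cognition and relationships are unresponsive, or rank the domains by how much they benefit.

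Report each domain's baseline distribution and percentage scoring zero, then examine change among patients with initial difficulty, allowing for regression to the mean. If cognition or relationships are central to your question, add measures sensitive to mild problems.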